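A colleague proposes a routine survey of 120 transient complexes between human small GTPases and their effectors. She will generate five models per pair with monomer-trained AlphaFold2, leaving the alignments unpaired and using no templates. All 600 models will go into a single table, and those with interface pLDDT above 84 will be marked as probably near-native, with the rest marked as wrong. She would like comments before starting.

The single table is what matters, because it turns this into a right-or-wrong decision across different complexes. For that decision, interface pLDDT does only about as well as pTM, and interface energy after constrained relaxation outperforms both. Her threshold is a reasonable first try for confidence, but she can expect fewer misranked models with energy.

I recommend adding two steps. She should put all 600 models through FastRelax, with ramping off and both backbone and side chains constrained to the predicted coordinates. She should then calculate cross-interface binding energy with InterfaceAnalyzer and REF15, provisionally accepting values of −16 Rosetta units or less.

Other labs' results are mixed, so the proposal also needs a control set of 20–30 solved complexes resembling hers, modelled identically and classed by CAPRI criteria. That set will test the cutoff and give ROC AUCs for energy, interface area, interface pLDDT and pTM, with intervals from resampling whole complexes.

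I would approve the survey with energy as its filter, switching only if a simpler score clearly matches it on the controls.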